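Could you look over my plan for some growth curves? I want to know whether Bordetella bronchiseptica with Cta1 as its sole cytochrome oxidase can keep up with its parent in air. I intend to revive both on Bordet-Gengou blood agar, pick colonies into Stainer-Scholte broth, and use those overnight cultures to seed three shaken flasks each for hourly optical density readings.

Add a Stainer-Scholte agar passage for both strains. Picked directly from blood agar, this mutant may never start in broth, although established cultures grow about as fast as the parent in air. Give its blood plate at least 72 hours at 37°C, restreak on Stainer-Scholte agar, and inspect that plate before setting up starters. If the colonies are too small to pick, keep incubating and postpone the curves. If they are ready, inoculate supplemented broth from them and use those starters for your flasks.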